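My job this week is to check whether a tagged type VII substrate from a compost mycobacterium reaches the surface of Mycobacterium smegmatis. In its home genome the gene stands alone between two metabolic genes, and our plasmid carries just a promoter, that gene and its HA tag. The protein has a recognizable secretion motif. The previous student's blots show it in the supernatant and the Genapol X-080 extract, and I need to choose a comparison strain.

No esx pair accompanies this gene, either in its native locus or on the plasmid. With a substrate encoded behind its own pair, I would worry that a motif mutant might stay extractable despite disappearing from the supernatant, and I would delete the pair first. Here there is no pair to delete, so the ordinary motif mutant is the sensible control. I will change the tyrosine to alanine and blot cells, supernatant, extract and pellet with the usual lysis and surface markers, checking that the protein is made but absent from supernatant and extract.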